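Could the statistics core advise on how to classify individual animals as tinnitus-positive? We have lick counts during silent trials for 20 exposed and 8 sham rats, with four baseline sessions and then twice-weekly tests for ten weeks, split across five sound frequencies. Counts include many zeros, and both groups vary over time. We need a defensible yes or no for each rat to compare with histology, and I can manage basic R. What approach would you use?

I would give each rat one change-from-baseline score and call it positive if that falls outside a prediction limit calculated from the shams. This accounts for shared drift and needs only basic R.

1. Fix the rules before seeing the histology, including the time window (say weeks 7 to 10) and the direction that indicates tinnitus. That means more licking if silence signals shock, and less if silence is safe.

2. Pool the four baseline sessions and, separately, the eight late sessions, combining frequencies unless you predicted a particular pitch. Pooling should remove most zeros. Exclude sessions by a preset rule, such as too little licking during sound.

3. For each period, calculate log((silent licks + 0.5) / number of silent trials). If you have sound-trial counts, subtract the equivalent value to adjust for thirst. The score is late minus baseline.

4. With the sham scores in s, the upper limit is mean(s) + qt(0.95, 7) * sd(s) * sqrt(1 + 1/8), about two standard deviations above their mean. Subtract the second term for a lower limit. If you test all five frequencies separately, use 0.99 in place of 0.95.

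5. Plot every rat's time course, and check each sham against a limit from the other seven, using 6 degrees of freedom and 1/7. Then repeat the classification with weeks 5 to 10 and flag any calls that change.

Check whether shock continued after exposure. Without it, suppression weakens and even shams can exceed a baseline-only cutoff. The sham limit allows for that, but repeated shock-free testing also narrows the group separation, so late negative calls would be less trustworthy.

About one of your 20 exposed rats would be positive by chance even if none had tinnitus, and eight shams give an imprecise cutoff, so report borderline cases as such.

If pooled counts remain very low or many sessions are missing, use a negative binomial mixed model in glmmTMB, with group-by-time effects and rat-specific intercepts and changes. Many zeros do not by themselves require zero inflation.

Compare histology with the continuous score too, since that usually has more power, and include hearing threshold shift if available, because hearing loss can affect both.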